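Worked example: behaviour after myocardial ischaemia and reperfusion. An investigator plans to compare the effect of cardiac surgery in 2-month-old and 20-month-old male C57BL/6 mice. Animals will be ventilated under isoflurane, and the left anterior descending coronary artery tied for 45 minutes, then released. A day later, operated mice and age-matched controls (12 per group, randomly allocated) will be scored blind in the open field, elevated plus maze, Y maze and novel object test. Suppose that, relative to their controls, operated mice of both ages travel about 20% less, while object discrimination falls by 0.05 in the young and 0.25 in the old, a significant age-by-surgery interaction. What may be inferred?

The operation impairs next-day object recognition more in old mice than in young mice, while reducing locomotion to a similar degree at both ages.

Old mice may well score differently before any surgery, but that would confound the result only if operated old mice were compared directly with operated young mice. Here each operated group is measured against randomly allocated controls of its own age, so any baseline difference is subtracted out. The interaction tests the remaining contrast, an additional fall of 0.20 in the old. If old controls started closer to chance, they would have less discrimination to lose, which would tend to shrink this effect.

Reduced activity is also a poor explanation for the age difference. Both ages travel about 20% less, and discrimination is expressed relative to total object exploration, yet the fall is much larger in the old. Blind scoring protects the comparison from observer expectation.

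The investigator can therefore report greater vulnerability of aged males to an early recognition deficit after this procedure as a whole.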